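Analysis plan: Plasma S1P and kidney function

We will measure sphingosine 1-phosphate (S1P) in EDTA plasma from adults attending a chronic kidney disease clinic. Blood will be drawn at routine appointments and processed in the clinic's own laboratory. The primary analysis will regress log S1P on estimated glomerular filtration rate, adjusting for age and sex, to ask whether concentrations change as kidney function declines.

Plasma S1P does not necessarily keep dropping as centrifugation intensifies. In healthy citrate samples, long, hard spins slightly exceed moderate spins that clear most platelets. Laboratories disagree, and the pattern is unconfirmed in patients' EDTA blood, so we will test it locally.

Several patients' samples will be divided between 1700 g for 10 minutes and 2000 g for 20 minutes, with platelets and S1P measured in each. If the shorter spin leaves many platelets, we will re-spin separated, unfrozen plasma (15,000 g, 10 minutes) and repeat the comparison. Otherwise, every sample will promptly receive the shorter spin alone.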